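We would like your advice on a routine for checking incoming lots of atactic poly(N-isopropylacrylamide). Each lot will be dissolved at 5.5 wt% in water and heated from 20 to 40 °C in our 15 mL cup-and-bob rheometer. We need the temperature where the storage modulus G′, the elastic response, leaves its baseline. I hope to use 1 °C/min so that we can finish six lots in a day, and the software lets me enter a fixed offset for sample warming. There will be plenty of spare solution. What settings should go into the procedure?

Start with a rate of 0.2 °C/min and an offset of zero. It is natural to expect a quickly heated sample to respond late, but your formulation in a cup and bob does the reverse. Its G′ upturn registers at a cooler temperature at 1–2 °C/min than with gentle heating. An offset that lowers the reading would build a larger error into every lot report.

The picture is not uniform between laboratories, so qualify the rate on your own rheometer before fixing the procedure.

First, make one large stock from a single lot, so that differences between lots cannot enter the comparison. Every run gets a portion that has never been heated.

Second, fix the oscillation at 5 rad/s and 10% strain. Use the same starting wait and the same definition of onset throughout.

Third, make two runs at 0.2 °C/min and two at 1 °C/min. The agreement within each pair tells you how large a difference between rates is meaningful.

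Fourth, overlay the curves. If the onsets coincide within that scatter and the features you use to judge a lot are intact, you can adopt 1 °C/min. If the fast onset is either higher or lower, or features are lost, reduce the rate until the onset settles and they reappear. For throughput, 0.5 °C/min is the next rate to examine. It lies at the top of this system's onset plateau, although the curve as a whole already shifts a little there.

Fifth, if you see a shift, put a thermocouple in the liquid, clear of the bob, and compare it with the display during a ramp. A sensor that warms more slowly than the liquid is one possible cause, and this will show whether a temperature offset accounts for your shift.

Until a faster rate passes, specify 0.2 °C/min, allow 100 minutes per ramp, and spread the six lots over two days.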